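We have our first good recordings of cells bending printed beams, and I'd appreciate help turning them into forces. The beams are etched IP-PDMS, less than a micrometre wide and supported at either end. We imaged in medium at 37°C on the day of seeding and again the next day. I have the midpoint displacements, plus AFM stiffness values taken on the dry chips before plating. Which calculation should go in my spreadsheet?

Beams like yours can be roughly sixfold less stiff wet than dry, while warmth and a couple of days' culture barely matter. Your existing values would therefore overstate force.

Redo the lateral midspan AFM measurement in medium. Enter k = k_c/[(S − 1)cos²θ], using cantilever stiffness k_c, tilt θ and S, the substrate slope divided by the beam slope. Force is k times displacement. Dividing your dry values by six is only a stopgap, as other designs may differ.

Don't replace or rescale k using theory that ignores prestress, which can run three to eight times low.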